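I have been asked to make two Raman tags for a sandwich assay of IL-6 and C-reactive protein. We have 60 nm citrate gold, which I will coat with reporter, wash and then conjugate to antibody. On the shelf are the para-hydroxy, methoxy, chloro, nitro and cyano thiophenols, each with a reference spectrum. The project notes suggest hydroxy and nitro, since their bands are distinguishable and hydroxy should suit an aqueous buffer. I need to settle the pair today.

Before comparing spectra, I need to know which coatings will survive the wash. Charge keeps this gold dispersed, and thiols displace the citrate that supplies it. Electron-withdrawing substituents preserve more negative charge, so I should rank by the Hammett constant σp, however water-friendly a group looks.

That gives nitro (0.78), cyano (0.66), chloro (0.23), methoxy (−0.27) and hydroxy (−0.37). Trouble starts around −0.2, so hydroxy would probably precipitate the batch, and methoxy could lose most of it at the spin. I will take nitro and cyano, whose bands at 1336 and 2225 cm⁻¹ are well separated.

I will coat at about 4 µM in 2 mM borate, pH 8.5, for five minutes, then centrifuge and resuspend. The boundary rests on limited evidence and may move with dose, pH or size, so uncoated gold will go through the same handling. After resuspension, I want red tags with absorbance near 539 nm matching that control, and zeta potentials close to its roughly −50 mV. Only then will I add antibody.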